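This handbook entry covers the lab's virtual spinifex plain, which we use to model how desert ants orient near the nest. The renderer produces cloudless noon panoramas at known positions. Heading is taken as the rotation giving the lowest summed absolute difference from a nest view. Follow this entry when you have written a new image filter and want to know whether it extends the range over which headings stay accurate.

Benchmark your filter against greyscale with the sky blacked out.

1. Export and inspect the sky mask, because sunlit soil must stay intact.
2. Zero the masked pixels in both panoramas and confirm that horizon contrast falls. Bright sky can make raw pixels look misleadingly poor.
3. Score raw, masked and filtered views at equal resolution. At 1°/px, masking alone can rival edges and outperform wavelets.
4. Accept the filter as better only if it beats the masked views, since any lesser gain is available from sky handling alone.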